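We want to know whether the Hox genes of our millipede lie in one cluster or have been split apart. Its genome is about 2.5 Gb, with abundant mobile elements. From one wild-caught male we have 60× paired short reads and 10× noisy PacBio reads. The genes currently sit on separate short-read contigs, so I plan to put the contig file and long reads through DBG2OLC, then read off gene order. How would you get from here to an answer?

A quick assembly could show a split cluster where the animal has an intact one. DBG2OLC finds long-read overlaps using contigs as landmarks, and collapsed repeats tie unrelated reads together. Error-derived and tiny contigs add further noise. Choosing the contigs therefore comes first.

1. Tabulate length and depth for the unscaffolded contigs and plot one against the other. Find the single-copy band formed by long contigs. It will lie below 60×, as k-mer depth is about C × (L − k + 1)/L, for trimmed coverage C, read length L and assembly k-mer size k.

2. Keep contigs over 300 bp at roughly half to 1.5 times the band's centre. Also try a lower floor, since a wild male can have real half-depth sequence.

3. Accept losing most contigs and perhaps two-fifths of their bases. That sequence can return through the long reads, and the assembly may grow in both size and continuity.

4. Assemble with reads of 1 kb or more, starting from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Leave chimera removal on despite the low coverage.

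5. Repeat with all contigs and the same settings, because support for filtering is narrow and does not establish better structural accuracy. Then vary cutoffs and parameters, weighing N50 and total length together. Use `LD 0` whenever the contigs change.

6. Call consensus with the contig set used for that assembly, and polish with short reads.

7. Check BUSCO recovery and duplication. Map the short reads back, looking for high proper pairing and single peaks in depth and insert size. Expect repeats to remain incomplete.

8. Locate the Hox genes and confirm that overlapping long reads support the sequence between them. Infer a split only where well-supported, extensive non-Hox sequence separates the genes. A contig that simply ends leaves the question open.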